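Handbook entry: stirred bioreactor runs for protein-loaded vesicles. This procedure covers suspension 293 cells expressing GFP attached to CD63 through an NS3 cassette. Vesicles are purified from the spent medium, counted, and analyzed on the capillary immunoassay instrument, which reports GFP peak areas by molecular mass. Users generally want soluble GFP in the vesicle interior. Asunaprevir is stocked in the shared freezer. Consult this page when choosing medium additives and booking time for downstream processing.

1. Leave asunaprevir out of the reactor. Cleavage appears slow enough for loading and release, whereas inhibited production leaves cargo almost entirely attached.
2. Harvest at 48 hours, purify at 4°C, and analyze or freeze at −80°C. Warming isolated vesicles for up to 72 hours releases essentially nothing further.
3. Run one small flask with 3 µM asunaprevir to identify the fusion peak.
4. Record free area / (free + fusion areas) and free GFP per particle. Support comes only from Cre blots, so verify release in your own run.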